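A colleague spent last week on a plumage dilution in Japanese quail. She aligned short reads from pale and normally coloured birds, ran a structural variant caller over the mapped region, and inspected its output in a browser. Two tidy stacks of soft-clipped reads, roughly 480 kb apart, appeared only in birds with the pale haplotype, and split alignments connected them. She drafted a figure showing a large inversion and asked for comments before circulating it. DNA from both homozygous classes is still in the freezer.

The figure goes beyond the data. Reads from a segment absent from the reference can settle on a similar repeat at an undisturbed position. They are clipped wherever the similarity runs out, and only birds with the segment supply them. One local change could therefore produce both stacks and their connection. For now, the caption should say only that trait-associated clipped reads map to these positions.

I recommend the following work, of which items 3 and 5 matter most.

1. Catalogue clusters throughout the associated region, recording where mates and supplementary alignments fall.

2. Query the genome with the matched and clipped pieces separately. Be suspicious of brief matches, a repeat common to the sites, or clipped sequence with no home.

3. Span each candidate with its own long-range PCR, primed from cleanly mapping flanks, and read the amplicons on a long-read instrument. Allow extension time for products far above the predicted size. Use the frozen homozygotes, as heterozygotes may yield only the shorter allele. Reference sequence in a pale bird means that site is probably undisturbed.

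4. Polish the variant consensus with short reads and place it in the reference according to its flanks. Refine both joins until pale birds' reads run through without clipping.

5. Realign the whole flock. A complete explanation clears every stack, even at positions you never edited, and gives noncarriers an apparent deletion. If a stack remains, look for an assembly mistake or a second variant.

6. Call genotypes from coverage and junction reads, allowing for alleles of intermediate size. Add them as a covariate and check whether the plumage signal disappears. Even then, causation needs functional evidence.

7. Check related gamebirds before naming the event, because the longer allele may be ancestral.

The inversion may prove real. How often such stacks mislead is not established, and sequencing across them will settle this case.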